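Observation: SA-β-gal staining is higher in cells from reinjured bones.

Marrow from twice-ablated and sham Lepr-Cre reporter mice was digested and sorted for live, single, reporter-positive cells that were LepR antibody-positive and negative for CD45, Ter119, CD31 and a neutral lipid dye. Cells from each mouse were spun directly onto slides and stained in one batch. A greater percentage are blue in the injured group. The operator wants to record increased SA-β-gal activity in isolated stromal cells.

Dismissing this increase as signal from marrow fat would discard a reasonable result. That concern applies to sections of repeatedly injured marrow, where adipocytes inherit the Lepr reporter and can supply most of the marker-positive cells. It also applies when qPCR from a sorted mixture is used to name the cells stained in tissue. Here the stain was read directly in individual cells selected as LepR-positive and lipid-negative. Adipocytes were excluded before anything was counted, so the stromal assignment stands.

Proceed with routine scoring. Confirm that all slides had the same fixation, staining at pH 6.0, and incubation time. With the labels concealed, divide blue cells by total cells for each mouse, then compare injured and sham groups using mice as the replicates.

Record the finding as an increased SA-β-gal-positive fraction among isolated LepR-positive stromal cells. It describes the cells recovered and leaves open which type carries most of the signal in intact bone. Add another marker and a proliferation assay if the goal is to establish senescence itself.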